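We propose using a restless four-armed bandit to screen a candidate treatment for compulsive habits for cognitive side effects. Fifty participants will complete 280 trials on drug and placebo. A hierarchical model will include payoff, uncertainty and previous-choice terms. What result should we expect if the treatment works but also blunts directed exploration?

This paragraph takes the time course of repetition as given. When an assumed time course is wrong, the discrepancy surfaces as some other effect. Pooled knockdown screens, for instance, can flag innocent genes when analysts presume equal depletion in every generation.

Your uncertainty term would inherit repetition from two or more trials back, as a negative contribution, since recently chosen arms are less uncertain. An effective treatment could shrink that contribution and offset the true loss. You might therefore get a falsely reassuring null.

Please model perseveration with a decaying trace over all choices, as the previous choice alone may not capture it. Specify drug shifts on both trace weight and update rate, besides exploration and inverse temperature. Also cross-validate Kalman uncertainty against counting the different arms selected since each was last tried, which may serve equally well or better.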